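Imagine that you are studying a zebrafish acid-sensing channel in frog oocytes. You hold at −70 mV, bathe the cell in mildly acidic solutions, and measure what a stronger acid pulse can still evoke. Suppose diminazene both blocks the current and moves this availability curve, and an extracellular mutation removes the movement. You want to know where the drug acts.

Such curves arise from channels desensitizing before the pulse, so they reflect gating as well as binding. Your mutation could have damaged either, which is why you inspect its drug-free curve. Next, measure the drug's midpoint shift, block and effect on decay individually at −70 and +50 mV, keeping solutions constant. Positive voltage pushes a cation out of the pore. With amiloride on ASIC3, that almost eliminates the shift, yet the other gating effects stay. Your drug needs its own test, but any effect that fades alongside block points toward the pore.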